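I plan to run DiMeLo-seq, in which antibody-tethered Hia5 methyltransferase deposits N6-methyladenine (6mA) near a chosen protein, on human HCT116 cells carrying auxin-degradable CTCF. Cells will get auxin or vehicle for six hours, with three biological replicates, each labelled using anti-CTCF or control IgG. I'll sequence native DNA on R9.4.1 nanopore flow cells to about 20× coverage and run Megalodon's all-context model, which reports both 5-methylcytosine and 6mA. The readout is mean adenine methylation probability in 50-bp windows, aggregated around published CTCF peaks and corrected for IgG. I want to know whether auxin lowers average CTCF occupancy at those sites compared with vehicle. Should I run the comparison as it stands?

Let's see whether there's enough signal first. Twenty reads over a single site would be noisy, but you're pooling sites. A 50-bp window holds roughly ten to fifteen adenines per strand, so ten thousand peaks at 20× give a couple of million observations per window. Even weak labelling should be measurable, and the uncertainty will mostly come from your three replicates.

What about the caller? On R9.4.1, nearby 5-methylcytosine can disturb the current and masquerade as 6mA, and mean probabilities have a nonzero floor. But the sequences are identical across conditions, the model handles both marks, and IgG samples carry the same endogenous methylation. Six hours is also only about a third of a cell cycle, so I'd expect little change in CpG methylation. That background should largely subtract out.

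Accessibility deserves more thought, because it really could change. When CTCF goes, nucleosomes can move into its sites, and stray Hia5 would label them less. But you have IgG under both auxin and vehicle, so each condition gets its own measure of that background. Nucleosome movement could still alter the efficiency of tethered labelling, which would affect the size of the drop. However, that movement would itself be a consequence of losing CTCF, so it is unlikely to give you the wrong direction.

Could a real loss be hidden? Hia5 might saturate the adenines near a bound protein, but labelling happens after permeabilisation, and a molecule without CTCF has nothing to recruit the antibody. Fewer occupied molecules should still mean less average signal. There's no inherited adenine mark to wait out either, and six hours is several times the usual timescale of auxin-induced degradation. Using published peaks also avoids selecting sites on your own signal.

You're asking whether average occupancy falls, and this design can answer that. I'd run the comparison as it stands.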